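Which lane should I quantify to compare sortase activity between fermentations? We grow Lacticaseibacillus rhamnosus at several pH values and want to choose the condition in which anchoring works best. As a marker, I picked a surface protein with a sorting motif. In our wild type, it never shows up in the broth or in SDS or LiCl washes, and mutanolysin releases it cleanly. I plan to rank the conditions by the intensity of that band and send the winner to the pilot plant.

Before ranking anything, find out whether that band depends on sortase. A protein can stay out of the broth, withstand both washes and be released by mutanolysin in cells that have no sortase at all. Washes break only some non-covalent interactions, and digestion also frees tightly bound or trapped material. If your marker behaves like that, your ranking could simply reflect how much of it the cells make. How common this is remains unknown, so check your own marker.

1. Grow the wild type beside a strain lacking all sortases, or one with the marker's sorting motif mutated. This is the essential comparison. Removing just the housekeeping enzyme can leave a pilus sortase working. Add a marker deletion to test antibody specificity.

2. Save the broth and divide the cells into four aliquots. Use 0.5% SDS at 25 °C for 90 minutes, 1 M LiCl at 42 °C for one hour, buffer alone, and mutanolysin in 0.5 M sucrose with protease inhibitors. Keep both washes, since they extract different proteins.

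3. Load equal cell equivalents, meaning optical density multiplied by culture volume. Confirm that the washes release a protein known to bind non-covalently.

4. Read every fraction. If the mutant loses marker into the broth or washes, you have support for sortase-dependent or motif-dependent anchoring, even with plenty left in the digest.

5. If the strains look alike, fractionation cannot decide. Check whether the marker stays with purified walls after boiling in SDS, or identify its peptidoglycan-linked peptide by mass spectrometry. Only the chemical analysis shows the bond directly.

For your ranking, any digest signal that persists in the mutant warns you that this lane can include unanchored protein. Prefer a marker that shifts clearly, and compare its distribution across all fractions with the mutant's at each pH. If yours does not shift, choose another before advising the pilot plant.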